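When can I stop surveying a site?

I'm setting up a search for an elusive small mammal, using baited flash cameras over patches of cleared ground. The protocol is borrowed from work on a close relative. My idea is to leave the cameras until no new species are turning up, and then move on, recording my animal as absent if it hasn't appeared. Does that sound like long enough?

Each species has its own detection rate on each device, so your list can level off while a resident is still missing. Relatives are no guarantee either. Cameras can outdo box traps for some dunnarts, but in Queensland grassland outside rat plagues, seldom-rebaited overhead white-flash units confirm Julia Creek dunnarts at a ballpark tenth of the trap rate. My bet is that species simply take to the devices differently. I have a weaker suspicion about the flash or bare ground, though I wouldn't rule out stale bait or season.

Labs don't all see the same thing, so go where your animal definitely lives and alternate cameras with traps in short runs, baited equally freshly. Divide independent detections by working device-nights for p, counting doubtful photos both ways. For a 95% chance, you need ln(0.05)/ln(1 − p) device-nights. Use the count's lower Poisson limit for a cautious figure, and add effort for sparser sites.

Make that your stopping rule, use the better device, and log any earlier blank as inconclusive.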